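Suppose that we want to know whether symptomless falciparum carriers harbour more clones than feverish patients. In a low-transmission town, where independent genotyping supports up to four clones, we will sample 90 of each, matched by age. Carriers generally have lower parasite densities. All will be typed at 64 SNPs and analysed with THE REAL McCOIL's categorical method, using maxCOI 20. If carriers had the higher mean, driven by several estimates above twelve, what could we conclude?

Begin by noticing that the difference would rest on values that the model permits but outside knowledge does not support. A wide permitted range can let poorly measured cases take extreme values. If one group is measured less well, that error can pass for biology.

Here, lower density should leave carriers with more missing calls. In simulations at low transmission, a generous maxCOI can assign very high multiplicity to single-clone samples with no heterozygous calls, notably those with many missing or minor-allele calls. Joint estimation of allele frequencies may contribute, and poor convergence has not been excluded. We could not yet conclude that carriers accumulate clones, since the excess might be manufactured.

To decide, inspect the high samples. For m unrelated clones, expected heterozygosity is the average of 1 − p^m − (1 − p)^m over called loci, where p is the allele frequency. With p near 0.3, twelve clones should make almost every call heterozygous, so a nearly homozygous sample is suspect. Refit with maxCOI at 4 and M0 within it, then vary both, raising the cap only if heterozygosity supports more clones. Claim a group difference only if it survives the realistic cap and is backed by heterozygous calls.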